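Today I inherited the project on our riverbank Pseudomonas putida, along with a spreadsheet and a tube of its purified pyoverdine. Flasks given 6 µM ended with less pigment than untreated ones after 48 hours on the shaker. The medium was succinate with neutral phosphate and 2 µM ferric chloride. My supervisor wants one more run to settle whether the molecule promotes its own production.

An exact repeat won't settle it. Those controls were probably starved of iron, and the supplement fed the treated cells, masking any induction. Changing the salt could flip the sign. I'll add a second series with pyoverdine going in first, followed by just-dissolved ferrous sulfate at 2 µM. Oxidation doesn't mean I need a chelator, since repression can still last 48 hours. That is untested in our isolate, so I'll look for growth without pigment in the undosed flasks. Then I'll subtract the supplement and compare each treatment with its own salt's control.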